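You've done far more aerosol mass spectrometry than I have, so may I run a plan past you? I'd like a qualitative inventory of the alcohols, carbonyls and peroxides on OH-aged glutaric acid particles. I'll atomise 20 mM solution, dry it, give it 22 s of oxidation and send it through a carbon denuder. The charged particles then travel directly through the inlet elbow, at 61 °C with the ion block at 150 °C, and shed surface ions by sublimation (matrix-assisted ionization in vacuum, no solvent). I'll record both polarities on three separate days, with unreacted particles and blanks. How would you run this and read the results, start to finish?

Let's start with what this ionization needs. It was developed on matrices such as 3-nitrobenzonitrile, which carry charge and sublime readily as the pressure drops. Does ours qualify? Atomisation supplies charge, and dried glutaric acid is a solid, relatively volatile for a diacid, that melts well above our 61 °C elbow. Brief oxidation should leave most of that matrix intact.

Could the heat destroy our peroxides? With an O–O barrier of roughly 150 kJ/mol or more, we estimate lifetimes of many minutes or longer even at 150 °C. Transit takes well under a second in the hot block, so decomposition would need to be thousands of times faster to erase them. Collisions may fragment some ions, but gentle cone voltages limit that.

Could clusters impersonate products? Ketone plus alcohol has exactly the formula of the peroxide dimer, C10H14O10, so that assignment needs MS/MS. A cluster should separate into its partners at very low energy, while a covalent dimer should hold together longer.

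So we can go ahead, and should expect all three product classes. Each day we calibrate, run water blanks and filtered air, then optimise on unreacted particles with no neutraliser in line. We alternate oxidant off and on, including oxidant without particles, and monitor particle loading. In negative mode we look for deprotonated parent at m/z 131, ketone at 145, alcohol at 147, hydroperoxide at 163 and peroxide dimer at 293. In positive mode we seek matching adducts, which for ammonium fall at 150, 164, 166, 182 and 312. We keep peaks that need both particles and oxidant and recur on all three days, then check accurate masses and fragments. H2O2 loss supports a hydroperoxide over its isomeric diol. We report a surface-weighted inventory, without treating peak heights as yields.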